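Six unpaired bases usually give an invading DNA strand all the foothold it needs to displace another at full speed. With a foothold made of peptide nucleic acid, an artificial relative, rates keep climbing beyond six bases and fall well below DNA predictions. Tougher pairing in the stretch being invaded is probably part of the reason.

Similarly, wetting artificial soil to about half its capacity keeps earthworms comfortable. The same recipe can leave a natural clay loam much too dry for them, because its narrow pores withhold the water. The mechanisms are unrelated, but each rule presents a peculiarity of its first material as though it were true of all.

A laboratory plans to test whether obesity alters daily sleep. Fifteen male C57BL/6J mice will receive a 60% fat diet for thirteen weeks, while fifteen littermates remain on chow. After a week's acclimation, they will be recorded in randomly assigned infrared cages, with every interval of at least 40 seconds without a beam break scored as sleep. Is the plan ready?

One yardstick is to serve two classes, having been validated in just one. That tends to shrink the apparent distance between them. The 40-second criterion is the counterpart of the six bases and the half-capacity recipe, and its home ground is the lean mouse, where it agrees with EEG about 90% of the time. In obese mice it can miss a daily excess of one to two hours, possibly because small movements of a wide body break beams. The laboratory could report no effect where there is one.

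A foothold can be lengthened, but changing this cutoff to 20, 30 or 50 seconds does not recover the EEG result. Diet can also change sleep without a corresponding change in movement. Before running, the plan needs EEG/EMG in both groups, with regular weighing to confirm that recording does not stall weight gain. The beam counts should be analysed by light phase and in two-hour bins, and reported as locomotor activity.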